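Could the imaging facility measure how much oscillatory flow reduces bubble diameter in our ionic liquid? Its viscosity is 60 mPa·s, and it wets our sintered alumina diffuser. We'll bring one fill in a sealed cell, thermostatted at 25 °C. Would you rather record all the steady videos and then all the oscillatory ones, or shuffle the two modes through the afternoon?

The usual argument for shuffling is that the lamp gradually warms and thins the liquid, but your thermostat covers that. We are more concerned that both modes pass through the same component. Shuffling assumes that a condition stops acting when it is switched off, and when it lingers, the reference measurements slide towards the treated ones.

In liquids like yours, a diffuser that has seen oscillation goes on making steady bubbles roughly 25–45% smaller, probably because liquid sucked back into the pores constricts them. This persists for half an hour, perhaps until drying, so a shuffled session would undersell your oscillator.

Please take the first option, and bring the diffuser clean and dry. We'll keep the cell isolated during oscillator tuning and finish every steady video before a single pulse reaches it. Both blocks will be equally long, at matched mean outlet flow, and each will begin once size is stable. We'll then extrapolate any trend in the steady block and check that the difference between modes clearly exceeds it.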